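Dear student,

It is easy to read a slow Cas12a detection reaction as meaning that little target is present. Yet unrelated DNA also slows this enzyme, probably by holding it at partial matches. The delay becomes plain when you run the same target with and without background. Quite generally, a single measurement cannot tell you how much of a resource is being spent elsewhere.

That brings me to your plan.

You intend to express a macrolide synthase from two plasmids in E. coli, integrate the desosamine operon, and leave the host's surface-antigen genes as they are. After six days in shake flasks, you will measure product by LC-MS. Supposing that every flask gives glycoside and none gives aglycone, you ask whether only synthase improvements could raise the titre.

Your pathway also works against a busy background, and what the background takes, it cannot have. The resource is now TDP-4-keto-6-deoxy-D-glucose, and the distractions are the enzymes making surface sugars. Unlike a sample's DNA, these can be removed genetically. There is also an oddity that no analogy would give you: installing sugar genes can reduce polyketide output to a few percent, all of it glycosylated. We do not know why. You could mistake that remnant for the synthase's full capacity.

So an absent aglycone peak would not rule out large gains from sugar supply. Grow three cultures each with and without the operon, calibrate the two compounds separately, and compare total moles of macrolide. Treat any gap as rough room for improvement, without promising to close it. If it is wide, inactivate rmlC, wecDE and vioAB, leave rmlA and rmlB intact, and prepare your assay for a ten- to twentyfold rise.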